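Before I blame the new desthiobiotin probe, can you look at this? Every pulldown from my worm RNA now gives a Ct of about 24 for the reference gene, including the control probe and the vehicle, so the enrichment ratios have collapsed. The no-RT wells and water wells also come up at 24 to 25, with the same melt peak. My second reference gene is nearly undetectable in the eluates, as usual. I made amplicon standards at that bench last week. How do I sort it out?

This is almost certainly amplicon carryover from last week's standards. The water wells never saw the probe or worm RNA, yet they give the same Ct and melt peak, and your second reference gene is behaving normally. The similar Ct everywhere suggests a shared qPCR reagent, most likely that gene's primer mix. Water or master mix is less likely if you would expect other assays to suffer, but remember that they would only detect their own amplicon, so either remains possible. Contaminated pipettes come next, though they usually give more scattered values.

One plate should locate it. At a clean bench, with borrowed pipettes and filter tips, set up no-template triplicates using fresh water, unopened master mix and newly ordered primers. Alongside those, substitute each old reagent individually, and include a set made with fresh reagents and your own pipettes. Add one positive control last. Whichever substitution brings back the Ct of 24 is a source. If you are short of time, simply discard all the opened reagents, including the primer stocks if you opened them there.

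Clean the bench, racks and pipette exteriors with fresh 10% bleach, leave it for ten minutes, and rinse with water. Ethanol will not destroy the DNA, and autoclaving is unreliable. From now on, keep standards and finished plates in a separate area with their own pipettes.

Once the blanks are negative, or at least five cycles later than your weakest sample, rerun the saved cDNA and no-RT controls. If the no-RT wells still amplify, the contamination reached the samples or RT reagents, so DNase-treat the remaining eluate and reverse transcribe with fresh reagents, or repeat the pulldown. Should it persist, move the primers to a region outside the old amplicon.

Don't subtract the background or use the affected ratios. You can judge the probe now from the target's percent input against control probe and vehicle, provided that assay's blanks are clean.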